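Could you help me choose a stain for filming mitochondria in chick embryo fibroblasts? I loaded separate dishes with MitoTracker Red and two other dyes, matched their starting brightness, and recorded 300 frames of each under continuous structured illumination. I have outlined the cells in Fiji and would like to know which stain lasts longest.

Movies like yours arise as light both bleaches dye and injures mitochondria. Released dye can keep fluorescing in the endoplasmic reticulum, so cell outlines overstate useful signal and may favour the wrong stain.

Threshold every frame afresh to mask mitochondria, checking that reticulum stays excluded. On unfiltered, unrescaled images, subtract background from the mask's mean and divide by the corrected first-frame value. Plot this beside the whole-cell equivalent, which may initially climb. Rank by frames to 20% mitochondrial loss and final retention, scoring outside staining and swelling separately. This masking is unvalidated, so confirm the order with slightly different thresholds.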